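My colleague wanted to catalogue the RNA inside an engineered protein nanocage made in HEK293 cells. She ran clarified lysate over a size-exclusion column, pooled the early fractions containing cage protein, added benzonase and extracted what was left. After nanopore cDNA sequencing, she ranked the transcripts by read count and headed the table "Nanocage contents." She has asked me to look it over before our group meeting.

The heading claims more than the experiment shows. A column sorts by size, so large cellular complexes can elute with cages and may shelter RNA from benzonase. If the cages hold little, much of her table could appear without any cages present.

She should run lysate from the same number of mock-transfected cells and pool exactly the same elution volumes, whether or not there is a peak. Digestion and library preparation must match, preferably across three independent pairs. A buffer run lacks cellular material, and whole-cell RNA has skipped the purification, so neither will serve.

For each transcript, she should divide cage counts per million by mock counts per million and test the counts in edgeR. Among adequately covered transcripts, eightfold enrichment with adjusted p below 0.01 is a reasonable starting threshold. RT-qPCR on equal fraction volumes will reveal differences in amount that proportions hide.

Transcripts that pass become candidates, pending nuclease tests on disrupted cages and equally treated mock fractions. The rest, however plentiful, cannot yet be distinguished from background.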